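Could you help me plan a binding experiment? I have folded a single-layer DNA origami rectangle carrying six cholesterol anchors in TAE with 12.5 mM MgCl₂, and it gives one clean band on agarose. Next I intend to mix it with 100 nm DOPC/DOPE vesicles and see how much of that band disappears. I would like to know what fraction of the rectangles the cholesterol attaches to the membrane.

Take magnesium out of the origami, vesicles, gel and running buffer. It bridges DNA to lipid headgroups, which inflates apparent anchoring. Adding NaCl alone is unreliable, because sodium disperses in the wells while magnesium enters from the tank.

Filter-exchange the rectangles into 50 mM HEPES, 500 mM NaCl, pH 7.6, which can keep them folded, and prepare the vesicles in that buffer. Cast and run the gel in magnesium-free 0.5× TAE, cooled in ice water.

Results differ between labs, so confirm folding by microscopy and check that cholesterol-free rectangles stay unshifted at your highest lipid concentration.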